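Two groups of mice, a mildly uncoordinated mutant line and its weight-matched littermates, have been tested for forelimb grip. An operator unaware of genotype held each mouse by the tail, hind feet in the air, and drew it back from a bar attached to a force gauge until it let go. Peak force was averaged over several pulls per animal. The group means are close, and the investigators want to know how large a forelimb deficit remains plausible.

Begin with what produces a reading. On an inverted grid, body weight is shared among forepaws, hooked hind paws and a wrapped tail, and keeping still lowers the effort further. A weak mouse can therefore reach the time limit, so equal times cannot bound a loss of strength.

Here the operator holds the tail and the hind feet touch nothing. All the measured force passes through the forelimbs, and no time limit caps it. The ordinary comparison follows.

Write each animal's average as its genotype's true mean plus independent variation. A group of n mice with standard deviation s then has a sample mean m with estimated variance s²/n. Variances of independent means add, so for controls (1) and mutants (2), the deficit and its standard error are:

D = m₁ − m₂

SE = √(s₁²/n₁ + s₂²/n₂)

The 95% interval is D ± t × SE, where t is the 97.5th percentile of the t distribution with Welch's degrees of freedom. Divide the upper limit by m₁ to express it as an approximate fraction of normal force. If that fraction is small, a large deficit in peak forelimb grip is unlikely.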